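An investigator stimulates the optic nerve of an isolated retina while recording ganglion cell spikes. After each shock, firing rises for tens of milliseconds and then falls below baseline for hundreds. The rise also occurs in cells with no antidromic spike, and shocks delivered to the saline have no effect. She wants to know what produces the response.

**What would most people try first?** They would argue from those two controls that gap junctions spread the excitation. However, neither control excludes excitability changes caused by stimulating the nerve.

**What should she do instead?** She should retest the same cells with gap junctions blocked by 100 µM meclofenamic acid, scoring each phase against baseline separately.

**What if only the fall disappears?** The drug acted, and the fall is her better evidence of feedback. The rise may partly reflect intrinsic excitability, although residual coupling, chemical excitation and efferents remain untested.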